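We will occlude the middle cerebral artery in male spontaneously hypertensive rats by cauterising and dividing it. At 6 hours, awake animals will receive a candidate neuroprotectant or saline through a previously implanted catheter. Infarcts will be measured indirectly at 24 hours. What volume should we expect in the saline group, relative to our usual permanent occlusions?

Review. A second anesthetic could affect infarct size, but your rats are dosed awake.

Intervening hours into an insult does raise another question, because ending an insult late can add damage. In this strain, releasing a snare at 6 hours can give about 1.5 times the permanent volume, even though earlier release only matches it. Laboratories differ on this, so anyone reopening the artery that late should check for it.

That excess requires blood to return through the vessel, however, and yours will be sealed and cut. Nothing reopens at 6 hours. Expect your usual permanent volume in the saline group, size the experiment from your usual variability, and compare drug with saline as proposed.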